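Taking an assembly apart can weaken interactions that its other components normally support.

The nerve-cell scaffold gephyrin, purified as trimers, forms no stable complex with its partner collybistin in buffer alone. Adding brain lipids allows assembly, probably by favouring a contact between gephyrin molecules.

Likewise, a weakened version of the gene activator EWS/FLI scarcely functions on a DNA repeat taken out of its promoter. With the surrounding promoter restored, it performs well, possibly assisted by proteins bound nearby.

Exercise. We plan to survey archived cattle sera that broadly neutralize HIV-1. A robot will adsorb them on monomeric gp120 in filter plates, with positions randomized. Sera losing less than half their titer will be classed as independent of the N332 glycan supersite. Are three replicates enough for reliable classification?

Solution. Every replicate uses the same isolated subunit, so any binding lost through isolation is lost each time. Here gp120 matches the lipid-free gephyrin or the excised repeat, and the viral trimer is the fuller context. Replicates could agree closely while undercounting N332 responses.

No number of replicates justifies the rule, because weak depletion does not eliminate N332. Human N332-dependent plasmas sometimes resist it, possibly through trimer preference or glycan differences. Laboratories' findings are mixed, and cattle sera need their own check. Spend the extra wells testing every serum on established single and double glycan-knockout pseudoviruses. Classify by titer losses in more than three backgrounds, and record how often adsorption disagrees.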